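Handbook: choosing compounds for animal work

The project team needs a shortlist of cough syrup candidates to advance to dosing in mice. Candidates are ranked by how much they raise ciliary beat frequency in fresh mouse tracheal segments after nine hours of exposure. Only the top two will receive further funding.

Untreated cilia change speed too, slowing without glucose and gaining roughly a third with it.

1. Keep segments at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. This sustains beating for twelve hours without added calcium, magnesium or buffer.
2. Rank candidates by treated frequency divided by untreated frequency from the same mouse at nine hours. Dividing by starting values would make inert compounds look promising.
3. Before shortlisting, confirm drift, flow, viability and pH in a nine-hour pilot, since this bath is only lightly tested.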